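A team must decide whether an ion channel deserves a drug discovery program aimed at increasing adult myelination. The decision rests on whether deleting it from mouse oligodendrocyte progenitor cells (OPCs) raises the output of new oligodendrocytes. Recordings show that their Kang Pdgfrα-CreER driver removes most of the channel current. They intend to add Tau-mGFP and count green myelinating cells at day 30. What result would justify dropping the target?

Start with how a count arises. A green cell represents OPC output only if it belongs to that lineage and can be told from its neighbors. Kang with Tau-mGFP can defeat this requirement by spreading GFP across the CNS, early or late, even after one tamoxifen dose. Its specificity with Rosa26-YFP does not carry over. Support for this warning is narrow and the mechanism untested, but stained pilot sections will show whether a cross is readable.

It follows that tracing needs another driver, the less efficient Rivers Pdgfrα-CreERT2 line. Confirm its identity, then require separable cells in GFP and PDGFRα stains at days 7 and 30, with vehicle and Cre-negative controls.

Because the label appears in OPCs and their descendants, the green population has three parts. Let O be the PDGFRα-positive cells, P the negative cells without internodes, and M the cells with internodes. The myelinating fraction is M/(O + P + M). It is comparable between genotypes once their labeled shares of OPCs match.

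Next, the reporter and channel loci recombine separately, so deletion needs its own measurement. If the mean reduction in current, R, is proportional to the deleted fraction, f, then R/f is the same for both drivers. Therefore:

f(Rivers) ≈ [R(Rivers) / R(Kang)] × f(Kang).

If the ratio were one half and f(Kang) were 0.9, f(Rivers) would be 0.45. Most OPCs would retain the channel, and a useful effect could disappear into the variation between mice.

The decision thus requires efficient deletion with a different label. Give Kang mice without Tau-mGFP 0.2 mg/mL EdU in drinking water from day 7 for about 24 days. Establish that nearly every OPC is labeled, so that its progeny will be too, and compare EdU-positive, CC1-positive cell densities with controls. Assess OPC density and survival with the same driver.

Dropping the target is justified when this experiment also excludes an increase large enough to matter.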